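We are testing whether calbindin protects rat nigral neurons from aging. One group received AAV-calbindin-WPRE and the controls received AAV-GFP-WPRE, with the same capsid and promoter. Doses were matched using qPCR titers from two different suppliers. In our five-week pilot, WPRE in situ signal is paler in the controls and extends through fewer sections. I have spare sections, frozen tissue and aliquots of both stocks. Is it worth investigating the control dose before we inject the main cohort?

Yes, investigate this as a possible delivery shortfall before injecting more animals. Pale WPRE labeling is expected when a control has no open reading frame, since such transcripts tend to stay punctate even after a good injection. Your control makes GFP from an ordinary translated message, so the usual troubleshooting applies.

1. Restain spare sections from both groups in one run, with uninjected tissue and a housekeeping probe. This separates a vector problem from uneven development or poor RNA preservation.
2. Image matched nigral levels at fixed, unsaturated settings. With group labels hidden, subtract background and calculate one mean density per rat. Record how far the labeling extends as well.
3. Locate the needle tracks. Labeling centered above the nigra or running up the track points to targeting error or reflux. A correctly centered but small field in every control points more toward the stock.
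4. Titer both stocks together by droplet digital PCR against their shared WPRE. Titers from qPCR can differ from droplet digital values roughly twofold, and your suppliers may have used different standards.
5. Calculate the dose each group received as measured genomes per microliter multiplied by microliters injected. If the controls received less, adjust the stocks to deliver equal genomes in equal volumes.
6. If doses and placement agree, measure vector DNA per host genome in matched samples of the frozen tissue, and review the stocks' storage histories. Two coding transcripts can still differ in stability, so this will help settle whether less vector reached the tissue.

The smaller labeled territory and the separately measured titers make the stock your first suspect. Correct whichever fault you find, confirm the correction in a few animals, and then proceed with the main cohort under your normal delivery criteria.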